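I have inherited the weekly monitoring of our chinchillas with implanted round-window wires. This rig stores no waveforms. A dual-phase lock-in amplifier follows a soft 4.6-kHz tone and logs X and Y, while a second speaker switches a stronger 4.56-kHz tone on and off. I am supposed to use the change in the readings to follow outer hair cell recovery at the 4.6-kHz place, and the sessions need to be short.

What will the lock-in actually see? The wire sums hair cell currents before any electronics get involved. With the tones this close, I would be suppressing the soft tone's peak region, where phase turns quickly and neighbors mostly cancel. I should expect a change roughly 18 dB below the full reading, however good the amplifier is.

The stronger tone picks the place, so I will set it to 4.6 kHz at 55 dB SPL. The soft tone and the lock-in reference go to 4.6/2.1, or about 2.19 kHz, with the tone at 30 dB SPL. My target cells then respond nearly in phase, and the change should be only about 8 dB down.

I need the vector difference, R = (Xoff − Xon) + i(Yoff − Yon), taken after the output settles. With independent noise, gaining 10 dB cuts the integration time about tenfold.

I will log R under 4.6 kHz even though the display says 2.19. These sizes rest on limited evidence, so I will try both spacings in the first session.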